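A control envelope in a viral entry screen is meant to show how readily each cell line accepts reporter particles. Yet some lines resist the standard envelope while admitting others, probably because only its route is closed. Scores divided by that control come out too large.

An intact plasmid does a similar job in yeast repair assays, measuring DNA uptake. If it carries telomere repeats, it can fail in one helicase mutant, probably owing to the repeats, and repair is overestimated. Each control has a private sensitivity to the condition being examined.

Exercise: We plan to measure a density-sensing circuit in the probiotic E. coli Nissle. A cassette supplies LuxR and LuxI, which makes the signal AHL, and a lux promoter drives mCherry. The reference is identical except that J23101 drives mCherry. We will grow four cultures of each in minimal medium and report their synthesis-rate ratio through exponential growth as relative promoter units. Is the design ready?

Solution: J23101 corresponds to the standard envelope and the intact plasmid, and accumulating AHL to the resistant line or the mutation. Should the reference fade as the culture thickens, the circuit will seem to switch on more strongly than it does.

LuxR combined with AHL can repress J23101 in a laboratory strain, which is grounds for checking Nissle. These cells make their own AHL, so you cannot withhold it. Build the reference without LuxR, and measure the burden of LuxR separately. For the check, use LuxI-free J23101 strains with and without LuxR, each with and without added AHL, and look for a fall requiring both. Treat the fully matched strain as another diagnostic, and calculate promoter units from the LuxR-free reference.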